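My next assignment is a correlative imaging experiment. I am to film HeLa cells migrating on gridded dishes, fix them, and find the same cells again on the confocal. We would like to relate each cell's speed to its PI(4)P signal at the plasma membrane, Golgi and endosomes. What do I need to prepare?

Each filmed cell can be stained only once. With an antibody I would have to choose between its plasma membrane, using saponin, and its Golgi, using digitonin. A second dish cannot fill the gap, because those cells have different tracks.

So I need purified SNAP-P4C carrying a dye, which shows all three pools in HeLa cells. Could I drop it into our routine stain? Its coverage might come from the probe or from the conditions, since the antibody patterns come from different experiments. I'll follow the whole recipe.

After filming, I'll add 4% paraformaldehyde and 0.2% glutaraldehyde in PBS, held ready at 37°C, for 20 minutes at room temperature. Two rinses and a 20-minute quench in 50 mM ammonium chloride come next. Then the dish goes on ice for a buffer wash (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2), 45–60 minutes in buffer with 5% BSA, 0.5% saponin and 500 nM probe, and three more washes. I'll finish with 2% paraformaldehyde, 10 minutes cold and 10 at room temperature, before quenching, rinsing and mounting.

Every tracked cell will get one stack covering all three compartments.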